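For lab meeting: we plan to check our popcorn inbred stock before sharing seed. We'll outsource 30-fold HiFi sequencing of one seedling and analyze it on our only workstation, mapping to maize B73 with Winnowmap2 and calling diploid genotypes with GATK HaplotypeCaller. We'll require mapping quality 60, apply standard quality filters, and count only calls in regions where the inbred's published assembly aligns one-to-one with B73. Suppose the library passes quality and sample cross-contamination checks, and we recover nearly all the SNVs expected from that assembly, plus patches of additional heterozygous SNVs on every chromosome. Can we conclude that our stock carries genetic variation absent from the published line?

Your conclusion needs the extra calls to be real sequence differences, and the two apparent alleles to come from the same locus. Thirty-fold HiFi coverage makes random error a poor explanation for clustered SNVs, and your checks argue against a mixed sample. Recovering the expected SNVs supports the stock's identity and the pipeline's sensitivity, but says little about false positives.

The same-locus requirement is less secure. Suppose your inbred has always carried two diverged copies of a segment that B73 has only once, a common situation in maize. Reads from both copies will land on the single B73 locus, and HaplotypeCaller will report their differences as heterozygous SNVs. With such duplications scattered through the genome, a completely homozygous plant identical to the published line would show patches on every chromosome.

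Your filters do not exclude this. Mapping quality 60 means that a read has no competitive placement in B73, which is just what happens when its true source is missing from that reference. Long reads help only so much, because they can lie within a duplication or align with their flanks clipped. Likewise, a one-to-one assembly alignment can pair the orthologous copies and leave the extra copy unaligned, so the region passes while still attracting both sets of reads. Residual heterozygosity or an old outcross would also produce patches, so the pattern you describe cannot decide the matter.

You can separate these explanations without tying up the workstation. Extract the reads covering the patches and remap them to the whole published popcorn assembly. If the two apparent alleles sort to different loci and the heterozygosity disappears, they were paralogs. Patches that persist at normal depth with balanced alleles are credible differences between your seedling and that assembly.

Until then, you cannot conclude that the stock carries new variation, because there is a substantial risk that mapping to B73 created the signal.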